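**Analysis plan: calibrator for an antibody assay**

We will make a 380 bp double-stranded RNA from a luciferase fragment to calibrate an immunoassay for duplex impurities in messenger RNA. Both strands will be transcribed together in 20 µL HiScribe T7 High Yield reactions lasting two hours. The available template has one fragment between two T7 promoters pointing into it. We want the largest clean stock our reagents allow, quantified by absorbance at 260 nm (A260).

We will replace the template, because outward-facing promoters with separate target copies yield about three to sevenfold more duplex under these conditions.

Two identically oriented copies will flank outward-pointing T7 promoters separated by 225 bp, with triple terminators at both ends. After verifying both copies and linearizing the backbone, we will transcribe, remove DNA, trim with RNase T1 and purify.

Mass in micrograms will equal A260 × 46.52 × dilution factor × volume (mL). We will pool preparations showing a clean, full-length band on a native gel.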